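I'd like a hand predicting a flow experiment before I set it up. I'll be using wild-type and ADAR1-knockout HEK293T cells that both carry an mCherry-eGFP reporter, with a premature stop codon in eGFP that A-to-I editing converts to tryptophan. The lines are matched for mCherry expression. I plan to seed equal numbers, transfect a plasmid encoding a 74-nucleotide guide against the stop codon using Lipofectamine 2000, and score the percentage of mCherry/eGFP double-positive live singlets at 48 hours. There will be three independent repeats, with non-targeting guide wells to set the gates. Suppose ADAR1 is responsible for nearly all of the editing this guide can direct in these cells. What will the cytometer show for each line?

Cells make mCherry regardless of editing, but make eGFP only when the guide recruits ADAR to convert UAG to UIG, which is read as tryptophan. HEK293T cells express very little ADAR2, so little should compensate for losing ADAR1.

Could the knockout stay dark simply because it takes up less plasmid? Matched mCherry doesn't measure guide delivery, but both lines share a very readily transfected background, and ADAR1 has no expected role in lipid-mediated uptake. Clonal variation might shift delivery modestly, perhaps twofold as a rough figure. Erasing the green population would take an almost complete failure in all three repeats, which is implausible here.

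At 48 hours, expect wild-type cells given the targeting guide to show a clear double-positive population, roughly ten to a few tens of percent depending on the guide and transfection, with a broad spread of eGFP brightness. Knockout cells will remain mCherry-positive, with double positives at or barely above the non-targeting background of both lines, typically under 1%.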